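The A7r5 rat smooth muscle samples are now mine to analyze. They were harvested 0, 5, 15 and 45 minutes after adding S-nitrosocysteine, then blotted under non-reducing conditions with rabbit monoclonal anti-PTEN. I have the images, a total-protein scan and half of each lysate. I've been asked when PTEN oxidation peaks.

Above all, I'll track the reduced band against total protein, calling that R and plotting percent loss as 100 × (1 − R_time/R_zero). Oxidation by this donor can make PTEN hard for the antibody to detect, so the two-band ratio could flatten the very peak I want.

Fading might also mean degradation. I'll therefore split the leftovers among vehicle, DTT and ascorbate that I've tested on an S-nitrosothiol. Full recovery with DTT and none with ascorbate would argue for a disulfide. That also checks our antibody, since the evidence covers just one monoclonal.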